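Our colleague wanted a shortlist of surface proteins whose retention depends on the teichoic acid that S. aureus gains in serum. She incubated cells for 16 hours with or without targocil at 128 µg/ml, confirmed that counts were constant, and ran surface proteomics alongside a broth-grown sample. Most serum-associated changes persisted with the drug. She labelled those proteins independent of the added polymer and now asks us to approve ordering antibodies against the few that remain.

The order should wait, because every label on the list assumes that targocil prevented the gain. Nothing she measured shows this. In nondividing cells in serum, this export inhibitor can leave D-alanylated teichoic acid elevated despite a dose far above its broth MIC. She may have compared two polymer-rich samples and discarded her best candidates.

She should repeat the incubation in one serum batch, adding separate arms with the first-step TarO inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), and confirm that neither kills. Before any mass spectrometry, she should extract equal cell numbers, quantify polymer on native gels stained with alcian blue, and measure D-alanine enzymatically.

An arm qualifies when (inhibitor − broth)/(serum − broth) is near zero for both measurements. If it is not, she should adjust the dose or inhibitor. These starting doses have been validated only narrowly and may not suit her strain.

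She can then shortlist proteins that respond to both verified TarO blocks. Peptidoglycan dry weight should be checked too, since tunicamycin can reduce it and thereby change protein retention.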